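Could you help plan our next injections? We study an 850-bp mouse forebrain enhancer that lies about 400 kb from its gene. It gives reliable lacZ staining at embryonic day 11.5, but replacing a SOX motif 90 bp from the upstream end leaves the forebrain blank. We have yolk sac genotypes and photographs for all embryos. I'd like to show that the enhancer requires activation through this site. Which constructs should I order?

The usual next step is to make another substitution and call the site essential if that is blank too. However, both changes could leave a damaged local complex that disables an enhancer capable of working without the region. Your priority is to see what happens when the region is gone.

First, order two distinct substitutions of the entire motif, keeping the spacing, to guard against accidental new sites. Add two upstream truncations, removing perhaps 130 and 200 bp. The deeper cut may lose other inputs, which is why you want both. Avoid deleting just the motif, as that may be another form of local damage.

Second, inject the full-length control alongside them, because truncations can behave differently between systems. Score stained embryos out of all transgenics, with location and intensity for each tissue.

Third, read the set together. If both designs weaken staining, activating input is supported, bearing in mind the lost neighbors. If only the truncations do, other removed sequence probably contributes. Should neither new design have an effect, seek redundant sites and repeat the substitution in an active fragment without them.

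Fourth, if the substitutions are blank but a truncation stains, the remainder works without this input. Invert 50–80 bp spanning the site in both wild-type and mutant backgrounds, then repeat with shifted breakpoints to check junction effects. A rescued mutant supports disruption as long as the wild-type inversion works. This test has little precedent and the mechanism is inferred, so don't count on rescue.

Fifth, before abandoning the activator, especially if inversion does nothing, mutate flanking sites alone and with your SOX substitution. Stronger or restored staining suggests that truncation removed a repressor along with a real activator.

Finally, edit the endogenous enhancer before making claims about the gene. Sequence that is expendable beside a reporter promoter may still be needed across 400 kb.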